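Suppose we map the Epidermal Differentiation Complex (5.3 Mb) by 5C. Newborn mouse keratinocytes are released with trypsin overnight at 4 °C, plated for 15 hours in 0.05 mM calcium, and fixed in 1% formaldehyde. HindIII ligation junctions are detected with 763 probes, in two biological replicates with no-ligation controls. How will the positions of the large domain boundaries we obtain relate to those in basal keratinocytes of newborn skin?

Imagine that your replicates agree and your no-ligation controls are clean, yet the boundaries turn out to differ from those in skin. The step neither control can see is the preparation before fixation, because both replicates lose their basement membrane and spend 15 hours on a dish. That can alter transcription and some enhancer contacts.

To move a large boundary, though, the preparation would have to change where insulation occurs. Boundaries largely reflect cohesin stalling at oriented CTCF sites, whose positions are fixed in the sequence and whose occupancy is largely stable, often even between different cell types. Cold trypsin acts on the cell exterior, and loops turn over within tens of minutes, so the cultured cells will keep rebuilding domains against the same anchors. Changes in boundary strength are plausible, but wholesale relocation is unlikely.

The other thing both replicates would share is the cell mixture. The digest releases suprabasal as well as basal cells, and this locus is strongly activated during differentiation. However, attachment selects for basal cells, and 0.05 mM calcium keeps them largely undifferentiated. Stray differentiating cells would have to be numerous and have different boundaries to displace the main signal. Your 763 probes average one per 7 kb or so, which after binning should locate boundaries to roughly 50–100 kb, less precisely across repetitive gene clusters. Small shifts would fall below that resolution.

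You should therefore expect the large domain boundaries to lie at essentially the same positions as in basal keratinocytes of newborn skin, within about a bin or two. Boundary strengths and individual enhancer–promoter contacts are more sensitive to culture, so I would carry those over to the tissue with less confidence.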